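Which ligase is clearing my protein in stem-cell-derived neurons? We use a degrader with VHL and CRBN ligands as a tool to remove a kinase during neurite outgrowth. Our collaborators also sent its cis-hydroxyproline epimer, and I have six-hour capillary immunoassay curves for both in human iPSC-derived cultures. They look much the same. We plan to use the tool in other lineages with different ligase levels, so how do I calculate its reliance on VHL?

Most people would start by dividing one DC50 by the other and treating a ratio near one as evidence that VHL is dispensable. However, the stereochemical change can also alter how much compound a neuron takes up or retains. A better-accumulating epimer can keep pace through CRBN even when the parent gets much of its activity from VHL. Your present curves cannot settle this.

Spend most of your effort on testing the original degrader in neurons from isogenic wild-type, VHL-null and CRBN-null lines, preferably several clones of each. If the edits disturb differentiation, pretreat ordinary neurons with 20 µM VH298 or pomalidomide instead. Show that each competitor stops a degrader that uses only that ligase.

In every background, sample several times per dose and fit the remaining kinase fraction with F(t) = 1 − Dmax × (1 − exp(−λt)). Find λmax, where λ levels off with concentration, leaving out hooked doses. When the two null plateaus total the wild-type plateau, their proportions approximate the shares, with the CRBN-null rate representing VHL. If VHL removal affects neither speed nor potency, it offers no detectable help in these neurons.

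Then examine the epimer. Run it beside the parent in VHL-null cultures, where any lead it holds must be independent of VHL. Measure CRBN tracer displacement in living and lysed cells at, say, two, six and eight hours. A smaller IC50(live)/IC50(lysed) for the epimer, with lysed values alike, suggests that more is available inside. Support for this effect is narrow and indirect, and your neurons may behave differently.

For controls, expect no degradation from the epimer without CRBN, from the N-methyl glutarimide version without VHL, or from the version with both arms disabled in any culture. Survival and neurite length cannot replace kinase measurements, because inhibition alone may change them. Repeat the parent comparison in each new lineage, since the balance may shift.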